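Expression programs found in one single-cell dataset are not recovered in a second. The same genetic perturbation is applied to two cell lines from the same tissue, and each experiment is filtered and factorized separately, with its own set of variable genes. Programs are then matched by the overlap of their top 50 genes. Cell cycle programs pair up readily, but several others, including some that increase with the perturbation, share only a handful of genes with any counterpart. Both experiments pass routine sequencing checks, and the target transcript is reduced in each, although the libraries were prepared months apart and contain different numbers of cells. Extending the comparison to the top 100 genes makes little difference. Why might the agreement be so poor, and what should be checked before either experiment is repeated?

The likeliest cause is the comparison itself. Separate variable gene sets mean that a leading gene in one analysis may be absent from the other, and separate factorizations split and merge programs differently. Cell cycle is strong enough to survive both. Rerun with shared genes and filters across several ranks, then correlate the full gene scores, allowing one program to match several.

Next, check sampling noise. Match cell numbers and depth, and factorize random halves of each dataset. A program that fails to replicate within an experiment cannot be expected to match across experiments.

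The lines may also respond differently, through unequal knockdown or different starting states. The quickest discriminator is to fix the programs from one line and fit their usages in the other. If they still rise with perturbation, matching was the problem. If not, compare knockdown strength and pseudobulk fold changes against each line's own controls. Responses that agree between guides but differ between lines suggest biology. For a chromatin regulator especially, check whether the different genes share a property, such as length or low baseline expression. With such a target, an induced factor with no enrichment and weak coexpression may reflect increased variability, which can recur through different genes. Check in each line whether its high-usage cells are less alike than those of coherent programs and of factors fitted to shuffled data.

Batch is confounded with line, so reanalysis cannot fully separate them. If the difference persists and matters, run one small experiment with both lines and their controls multiplexed together.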